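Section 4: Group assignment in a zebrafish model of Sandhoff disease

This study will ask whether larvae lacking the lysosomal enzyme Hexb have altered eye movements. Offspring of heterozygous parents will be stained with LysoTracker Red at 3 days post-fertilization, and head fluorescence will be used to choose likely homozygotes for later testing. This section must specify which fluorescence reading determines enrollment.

The obvious rule would enroll the brightest larvae directly after staining. That rule performs poorly in 3-day-old npc1 hg37 zebrafish, where mutants start out only slightly brighter than siblings. After a 2-hour washout, their olfactory placodes remain bright while sibling placodes do not, and selection yields nearly all mutants. For hexb, we will treat this interval as an untested starting point.

One clutch will be stained at 1:1000 for 1 hour in the dark, rinsed three times, and housed individually in dye-free egg water. Placodes will be scored immediately and after 2 hours. Both bright and dim larvae will then be genotyped, because dimness does not confirm a non-mutant.

For each reading, we will calculate the proportion of homozygotes in the bright class and in the dim class. The reading that separates genotypes better will govern enrollment, with genotyping used while other intervals are tried should neither work. Our working expectation is that the later reading will do better, and on that result we will enroll larvae whose placodes remain bright at 2 hours.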